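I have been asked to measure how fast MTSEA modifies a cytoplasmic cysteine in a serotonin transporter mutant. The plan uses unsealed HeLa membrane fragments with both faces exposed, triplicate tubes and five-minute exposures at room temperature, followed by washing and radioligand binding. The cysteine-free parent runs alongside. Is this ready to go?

An added reagent and an inward-facing target make me think about delivery. Agents look feeble when something shelters their target, as when antibiotics fail against biofilm inside implanted tubing, probably because host tissue plugs it. In whole cells, the plasma membrane can keep even millimolar MTSEA from such a cysteine, and too little detergent leaves inhibition misleadingly partial.

That requires a closed compartment, though, and my fragments are unsealed. The cytoplasmic face already sits in the reagent solution, so a detergent titration has nothing to open.

I will run the plan as written, covering 1 μM to 5 mM MTSEA and normalizing to reagent-free membranes. The rate constant will be ln(2)/(300 s × IC50), with IC50 in molar units.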